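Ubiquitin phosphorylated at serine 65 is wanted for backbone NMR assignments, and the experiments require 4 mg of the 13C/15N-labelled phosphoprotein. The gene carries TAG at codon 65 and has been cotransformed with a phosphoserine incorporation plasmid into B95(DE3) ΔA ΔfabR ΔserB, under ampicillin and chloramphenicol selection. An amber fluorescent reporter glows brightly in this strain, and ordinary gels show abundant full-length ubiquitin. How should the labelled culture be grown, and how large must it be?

Dividing 4 mg by the purified yield per litre could leave you with a tenth of the phosphoprotein you need. To see why, let ribosomes at TAG insert phosphoserine at rate p, accept a near-cognate tRNA at rate n, or terminate at rate t.

The full-length share is (p + n)/(p + n + t), and its phosphorylated fraction, ignoring later phosphate loss, is f = p/(p + n). This strain has no release factor 1, so t is nearly zero and chains reach full length whatever f is. Neither fluorescence nor yield therefore reveals f.

Dense biomass transferred to minimal medium and induced cool can drive f down to about 0.1. Sparse growth in complete medium at 37°C can give about 0.8–0.9, so culture conditions matter most. These values may not hold at every site, and the separate roles of density and medium are unresolved, which makes a pilot necessary.

1. Grow about ten fresh colonies overnight at 37°C in 25 mL of buffered, glucose-rich, non-inducing medium with 50 µg/mL ampicillin and 14 µg/mL chloramphenicol, reaching OD600 3–8.
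2. Add 1 mL to each 100 mL of unlabelled Celtone complete in 500 mL baffled flasks. This medium also provides the serine the strain requires.
3. Shake at 37°C and 200 rpm to OD600 0.6–0.8, then add 1 mM IPTG without concentrating anything.
4. Express at 25, 30 and 37°C, sampling after several hours and overnight.
5. Run purified samples on Phos-tag beside unphosphorylated ubiquitin, and calculate f = shifted/(shifted + unshifted).
6. Rank conditions by f, then yield, favouring 37°C if solubility permits.
7. Calculate the volume in litres as V = 4/(Y × f × R), where Y is purified mg/L and R is recovery from further separation. Grow that entire volume in labelled complete medium.
8. Repeat Phos-tag and obtain a mass spectrum. An 80 Da loss indicates dephosphorylation, whereas another residue, such as glutamine, indicates misreading. Try ion exchange if the remaining 10–20% interferes.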